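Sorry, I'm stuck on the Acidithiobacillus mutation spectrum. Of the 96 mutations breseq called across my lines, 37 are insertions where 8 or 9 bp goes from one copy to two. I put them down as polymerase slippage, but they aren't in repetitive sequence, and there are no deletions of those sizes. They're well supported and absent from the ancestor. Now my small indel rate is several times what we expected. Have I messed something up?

Your calls are probably real, but they're more likely whole insertion sequence (IS) insertions than slippage. Duplications of 8 or 9 bp in nonrepetitive sequence, without matching deletions, look like the target site duplications these elements make. The element sits between the two copies, but short reads can't span it, and breseq can report only the duplication without naming an element. Less likely, an element inserted and then left, leaving a footprint.

1. Inspect the reads at several sites. Reads running from each flank into opposite ends of an IS (look at the clipped portions), or with mates in a transposase gene, suggest the element is present. Single reads crossing both copies, with unique sequence on each side, support a true tandem duplication or footprint.

2. Check the original .gd files and unassigned junctions. A MOB entry with a 9 bp duplication is a whole IS insertion, but lacking that label doesn't rule one out. If your reference lacks IS annotations, add them with ISEScan and rerun breseq.

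3. Run PCR across four or five sites, covering both lengths, alongside the ancestor, allowing extension for several kilobases. An element typically adds 1 to 2 kb, whereas a simple duplication gives a nearly unchanged band. Sanger sequence both ends to identify what's there. Use long reads if that's ambiguous.

If this holds up, report these separately as IS insertions, counting each duplication and its junctions as one event and noting which are confirmed and which inferred. Recalculate the small indel rate from the indels among the remaining 59 mutations, plus any true tandem duplications. If you suspect a footprint, any frozen intermediate samples are worth testing, because catching an element at a site that later has only the duplication would demonstrate excision.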